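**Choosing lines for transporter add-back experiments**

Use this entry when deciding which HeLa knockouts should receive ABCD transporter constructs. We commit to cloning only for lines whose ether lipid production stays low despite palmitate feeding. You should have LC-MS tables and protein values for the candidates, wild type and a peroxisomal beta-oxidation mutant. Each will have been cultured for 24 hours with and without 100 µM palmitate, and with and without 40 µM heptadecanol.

These signals arise when cells build heptadecanol into ether precursors that become phosphatidylethanolamine (PE) or phosphatidylcholine (PC). Under palmitate, recovery shows in PE, while PC labeling stays low in beta-oxidation mutants and drops sharply in wild type.

1. **Base the decision on PE(O-39:7).** PC can make a rescuable line look unresponsive and waste an add-back. Totals dilute recovery and depress the reference.
2. **Normalize to PE(14:0/14:0).** Use area ratio × standard amount / mg protein, which corrects for extraction and cell mass.
3. **Deduct the matched no-heptadecanol value.** Background is not new synthesis.
4. **Log PC(O-37:4) in its own column.** Treat it the same way using PC(14:0/14:0), so that any divergence stays visible.
5. **Inspect the controls.** The beta-oxidation mutant should regain nearly normal PE labeling, showing that the feeding worked. A line missing every peroxisomal ABCD transporter should not recover.
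6. **Advance lines whose own PE value fails to rise.** It should also remain below treated and untreated wild type. Confirm this with other labeled ether PE species, because the rule rests on little data.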